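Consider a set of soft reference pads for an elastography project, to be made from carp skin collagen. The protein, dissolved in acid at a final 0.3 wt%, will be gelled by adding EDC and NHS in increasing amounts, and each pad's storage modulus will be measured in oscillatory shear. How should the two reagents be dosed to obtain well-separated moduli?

Start with [NHS] = 0.1 × [EDC]. Each reading depends on both dose and ratio, so fixing the ratio selects the curve along which dose moves the modulus. Well-separated pads require a broad, regular curve. For tilapia collagen, 0.1 supplies one, rising from about 150 Pa at 22 mM EDC to 1,500 Pa at 100 mM. Conventional ratios of 0.5 and 1 compress and distort it, perhaps by altering how crosslinks form. Carp need not share that optimum, so measure triplicates at 22, 50 and 100 mM, and interpolate your pad recipes from those.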